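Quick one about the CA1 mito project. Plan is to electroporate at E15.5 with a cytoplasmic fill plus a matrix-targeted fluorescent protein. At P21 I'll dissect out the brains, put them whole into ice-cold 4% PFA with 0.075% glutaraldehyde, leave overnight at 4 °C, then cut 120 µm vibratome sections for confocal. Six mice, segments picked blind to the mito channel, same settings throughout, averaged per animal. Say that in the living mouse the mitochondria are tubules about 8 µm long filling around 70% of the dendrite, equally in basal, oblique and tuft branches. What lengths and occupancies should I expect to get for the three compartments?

Consider what a CA1 neuron experiences once the circulation stops. Oxygen runs out within seconds, and over the next few minutes ATP falls, the cell depolarises and calcium enters. Dendritic mitochondria respond by beading, rounding and fragmenting. Meanwhile, fixative must diffuse through roughly a millimetre of overlying tissue, so effective fixation takes tens of minutes to hours, with glutaraldehyde lagging behind. Cooling slows the damage, but the brain is warm during dissection and does not chill instantly. Your fixative will therefore preserve mitochondria that have already changed.

Could this also invent compartment differences? It could, since the layers differ in fixative access and calcium loading. However, all three will probably wait longer than fragmentation takes, so shortening everywhere is likelier than a clean gradient. Blinding and identical settings cannot correct either effect.

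Expect mostly short rods and beads in basal, oblique and tuft branches alike, roughly 1 to 3 µm long and occupying perhaps 30 to 50% of the dendrite, well below the living 8 µm and 70%. Those figures are rough, and any ranking would be untrustworthy. Instead, perfuse transcardially under anaesthesia with the same fixative, keeping the saline flush very brief, then postfix and section.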